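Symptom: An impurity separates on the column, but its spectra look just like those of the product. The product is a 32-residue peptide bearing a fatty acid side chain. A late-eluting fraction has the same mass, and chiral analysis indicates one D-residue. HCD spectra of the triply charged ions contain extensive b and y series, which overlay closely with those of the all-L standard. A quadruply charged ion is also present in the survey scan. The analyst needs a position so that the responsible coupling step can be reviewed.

Such overlapping spectra arise because inversion changes no fragment mass, and the intensity changes that betray it may appear from only some precursor charges. A 3+ ion can break at nearly every bond without showing the site. Its lower proton mobility is no assurance of stereochemical sensitivity, and collecting more scans is unlikely to fix the problem.

Remedy:

1. Reacquire both fraction and standard from 4+. This is the change most likely to matter. If a central epimer of the product is available, use it first to verify the choice of charge.

2. Use 20% normalised collision energy initially. Try 15–30% if material allows, and keep the setting that best distinguishes the samples. Differences tend to wash out around 40%.

3. Save approximately twenty spectra apiece under matching conditions, along with an independent repeat of the standard.

4. Annotate b and y peaks at 10 ppm tolerance, treating different charges as different fragments. Scale every spectrum so that its annotated intensities sum to one.

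5. Subtract the standard's average from the fraction's average for each y²⁺ ion, and assess the difference with a t-test. The repeated standard should give values close to zero. If it does not, correct the drift first.

6. Plot the differences along the chain and select the largest significant positive one. Ion y(n) marks cleavage after residue 32 − n, and the inversion probably lies there or one residue earlier. A gain at y14, for instance, would suggest 17 or 18. Report about three residues and verify with a synthesised epimer.

If the profile remains flat, check the fraction's purity. The response shrinks roughly in proportion to epimer content, and detection below about a quarter is unproven. The site may also lie outside the central region, or this sequence may not respond, since validation across peptides is lacking. Do not report the fraction as all-L.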